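Has an old brain lost an ability, or does it just need longer? In rat brain slices, the capacity to weaken synapses emerges over hours after cutting, possibly as resting calcium changes. Aged slices get there later. Test at four hours and you find a deficit that has largely gone by six. Your choice of when to look can turn slowness into apparent inability.

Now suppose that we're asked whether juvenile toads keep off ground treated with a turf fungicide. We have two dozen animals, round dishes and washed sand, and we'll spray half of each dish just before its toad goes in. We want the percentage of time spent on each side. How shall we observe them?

Again we must pick a moment to stop, and any response that lags behind it will vanish from our results. Think of the toad as the aged slice. It may sit for an hour before taking a step, and if we finish then, we'll announce that it doesn't care where it sits.

In fact, one hour can give you roughly fifty-fifty for a product clearly avoided over a day. That null settles nothing, and its error bars describe only that hour. So watch long, even if you look seldom. Record for 24 hours, use infrared at night, score every 15 minutes, and keep going if the running average is still moving.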